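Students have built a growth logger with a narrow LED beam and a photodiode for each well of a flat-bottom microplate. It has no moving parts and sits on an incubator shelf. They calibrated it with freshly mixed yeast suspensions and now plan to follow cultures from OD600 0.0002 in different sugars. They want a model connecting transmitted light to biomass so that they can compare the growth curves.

Yeast in still liquid sink and multiply where they land, so a thin inoculum becomes islands separated by clear plastic. Suppose that islands of optical density D cover a fraction c of the beam. The detector averages transmitted light, giving

measured OD = −log10(1 − c + c × 10^(−D)).

Biomass in the beam is roughly proportional to cD. Yet even opaque islands covering half the beam read only about 0.3. Moreover, c depends on where founders landed, so equally inoculated wells diverge. Calibration with mixed suspensions corrects neither effect. When c equals 1, the expression reduces to D and colony placement drops out.

The remedy is therefore an uninterrupted lawn. Begin with log-phase cells near OD600 0.01, as measured in a bench spectrophotometer, in 200 µL. This idealized model cannot give the actual error on a homemade logger, so run several starting densities with at least four wells each. View the floors a day later, and use the thinnest inoculum whose layer is uniform and whose traces lie together.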